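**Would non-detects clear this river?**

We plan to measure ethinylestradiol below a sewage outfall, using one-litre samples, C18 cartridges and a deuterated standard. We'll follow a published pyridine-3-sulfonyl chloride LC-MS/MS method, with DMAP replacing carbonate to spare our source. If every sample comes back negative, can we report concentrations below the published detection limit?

**Best answer**

You would be borrowing a limit from a reaction whose ingredients you have changed. A replacement promoter can make less product, and since the internal standard loses the same fraction, calibration still looks right while faint peaks vanish. If DMAP does that here, contaminated water could be declared clean.

For your analyte this is a suspicion, but for estradiol DMAP gives only about 40% of the carbonate yield with your reagent, and 70% with dansyl chloride. Quinuclidine matches carbonate with both. DMAP does work with an activated aryl fluoride, so the base has to suit the reagent.

Try quinuclidine free base in acetonitrile first. Derivatize equal ethinylestradiol spikes with it and with carbonate, desalt both identically, and compare absolute areas, aiming for about 100%. Then establish your own limit in river extract, and report non-detects against that.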